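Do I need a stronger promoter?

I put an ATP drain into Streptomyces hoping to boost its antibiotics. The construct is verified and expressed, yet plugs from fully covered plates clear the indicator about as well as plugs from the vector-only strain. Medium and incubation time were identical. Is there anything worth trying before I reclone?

Try fewer spores first, about 10³ per plate for both strains. Packed cultures probably starve sooner, so your vector-only strain may already be producing and masking the drain. By 10⁵ spores, zones can be indistinguishable even though the chemistry differs, so get LC-MS on the extracts before giving up.

Reports are few and conflicting, so see whether this holds for you. Plate 10³, 10⁴ and 10⁵ side by side on equal volumes of agar, then repeat at whichever density gives consistent growth with little clearing by the control.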